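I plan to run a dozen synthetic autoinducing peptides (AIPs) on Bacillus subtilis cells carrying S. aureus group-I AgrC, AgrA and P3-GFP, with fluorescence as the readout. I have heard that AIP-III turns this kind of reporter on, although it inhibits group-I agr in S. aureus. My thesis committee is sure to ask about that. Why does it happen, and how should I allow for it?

AIP-III alone at 10 µM does activate this receiver, though less than AIP-I does, and the reason is unsettled. AgrC may respond differently outside its native membrane, which would fit with AIP-III also activating it in vitro. Alternatively, AIP-III may be a weak partial agonist in both hosts, with its activation hidden in native cells that make their own AIP. Your receiver also uses induced plasmids and lacks native feedback, so comparing it with ordinary S. aureus cannot isolate the host's role. If your committee wants that settled, run matched AIP-free reporters in both species.

You can classify the panel without knowing the cause. First compare uninduced cells, induced cells, and induced cells with AIP-I. At 1% xylose, expect AIP-I only to double the signal, over a high background that comes mainly from basal AgrA activity. If your window is that narrow, try less xylose first.

Next, check that known inhibitors lower the AIP-I response under your chosen conditions. Then run all twelve peptides both alone and against AIP-I, and confirm in an S. aureus reporter any that you intend to call native activators.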